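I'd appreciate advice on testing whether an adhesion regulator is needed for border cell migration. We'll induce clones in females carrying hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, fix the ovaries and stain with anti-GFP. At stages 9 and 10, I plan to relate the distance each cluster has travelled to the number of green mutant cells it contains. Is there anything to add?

Add females that lack FLP but are otherwise identical, including their Gal80 copy number. One set of stocks with your components shows apparently leaky follicle cell GFP beginning at stage 6. Why, and whether yours do too, is uncertain. If they do, normal clusters could be counted as mutants that migrate well.

1. Give both groups the same heat shock, temperature, gentle dissection, staining and microscope settings.
2. Count green follicle cells, including border cells, at each stage.
3. Prepare a backup cross marked by loss of ubiquitin-driven nuclear RFP. This is workable at stages 9–10, though not proven more accurate overall.
4. For that cross, separate ovarioles with needles and use 1000 µl tips only after fixation. Damage removes RFP and some other staining. Exclude patches with condensed DNA and diffuse nuclear signals, and suspect residual marker or dim nurse cells. Look for twin spots, remembering that polar cells are naturally bright.

Keep your GFP analysis wherever controls are dark and experimental flies show clones. Use the backup cross wherever controls are green.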